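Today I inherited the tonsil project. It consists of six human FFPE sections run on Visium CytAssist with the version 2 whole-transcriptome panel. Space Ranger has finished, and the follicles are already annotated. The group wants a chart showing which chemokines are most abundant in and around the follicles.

That means comparing different genes, and these totals mostly sum three probe pairs, as in Flex. Sibling probes can differ over a hundredfold, so a low-ranking chemokine might simply have only one that works. I need the probe-level matrix before I trust any order.

I will take each probe's mean over all tissue spots, zeros included, and divide by the highest mean for its gene. Then I will try discarding ratios under 0.2, averaging the survivors per spot, and normalizing. That adjustment is unvalidated, so I will chart the ordinary sums alongside it.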